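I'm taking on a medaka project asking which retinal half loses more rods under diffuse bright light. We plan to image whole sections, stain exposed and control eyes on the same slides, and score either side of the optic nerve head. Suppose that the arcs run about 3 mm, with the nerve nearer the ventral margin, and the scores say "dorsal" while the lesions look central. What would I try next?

Staining variation between batches is what most people would blame, but the controls share each slide. I'm more interested in the fact that my two compartments are unequal. When a dividing line lies toward one end, the centre falls wholly inside the larger compartment, so even a perfectly centred effect looks one-sided.

My larger compartment would be the dorsal one. In pigmented zebrafish, the ventral position of the nerve can make a mostly ventral rod lesion score as dorsal. I don't know where the lesion lies in medaka, so reversal is only a possibility, but I could be reporting an asymmetry that my boundary created.

I'd reanalyse the same images with the halves meeting at the arc's midpoint. That means tracing between the margins, halving the length, and setting rod borders at a fixed threshold, say at least 50% loss of rhodopsin relative to matching control positions. I'd express each side's extent as a percentage of the half-arc, then plot borders, nerve and midpoint together. If the divider is responsible, much of the "dorsal" damage should lie between the two landmarks.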